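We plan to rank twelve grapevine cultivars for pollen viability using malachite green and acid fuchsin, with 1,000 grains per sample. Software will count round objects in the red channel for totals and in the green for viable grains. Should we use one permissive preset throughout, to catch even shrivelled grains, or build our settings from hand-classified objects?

**Best answer:** Most people would worry about sampling noise, but 1,000 grains is enough.

My concern is that anything round earns a count. When geometry decides identity, unrelated objects get included. Software sizing gel pores, for instance, treats stray droplets as walls and reports pores too small.

Your stray objects are fuchsin-stained blobs, probably expelled cytoplasm, which viable grains carry in some cultivars. They register only in green, so one counted blob per ten viable grains turns 70% into 77%, and can reorder your ranking.

Take the second route, and give each channel its own minimum area. Measure aborted grains, viable grains and blobs across cultivars. Put the red minimum below the smallest aborted grains, and the green just below the viable grains of your smallest-grained cultivar. Then check each cultivar against a manual count.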